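When does finding nothing mean that nothing is there? People fishing for sugar-binding proteins displayed on phage customarily stop after three or four rounds of selection. But these binders can gain ground slowly, possibly because they grip weakly, and rare ones remain invisible at that point. A stopping rule made for strong performers writes off weaker ones.

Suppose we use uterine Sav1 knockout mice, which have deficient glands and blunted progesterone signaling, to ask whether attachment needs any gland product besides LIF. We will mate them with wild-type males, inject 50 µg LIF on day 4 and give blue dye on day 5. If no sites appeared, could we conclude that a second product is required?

Our day 4, like those few rounds, is a convention inherited from vigorous cases, though the mechanisms are unrelated. LIF needs a uterus primed by progesterone, and this one primes slowly. We could spend years hunting a second factor to explain a mistimed injection.

These uteri become receptive about a day late. So give the LIF at 09:00 on day 5, include vehicle-treated mutants, and expect attachment on day 6. If the decidua then develops poorly, don't blame a missing secretion yet. Induce diapause by ovariectomy on day 4, give progesterone daily from day 5, and add estradiol plus LIF on day 9 to test whether longer priming is enough.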